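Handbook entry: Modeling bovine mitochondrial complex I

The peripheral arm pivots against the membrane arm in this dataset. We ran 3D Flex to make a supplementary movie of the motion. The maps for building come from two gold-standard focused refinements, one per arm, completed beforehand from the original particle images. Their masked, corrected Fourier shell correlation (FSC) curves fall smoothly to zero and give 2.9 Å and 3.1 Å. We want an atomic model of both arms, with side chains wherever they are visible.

Build into these maps in the usual way. A clean masked FSC can mislead when both half-maps are reconstructed through one learned deformation model, because that model may introduce correlated solvent noise that the mask hides. Here, 3D Flex supplied only the movie. The building maps came from independently refined halves and never passed through it, so that concern does not apply.

1. Accept the resolutions at the 0.143 crossing of the corrected curves. The halves are independent, and noise substitution accounts for correlation introduced by the mask.

2. Estimate local resolution in each arm. A global figure averages over well-ordered and poorly ordered regions, and quality often falls toward the edge of a focused map.

3. Sharpen each map and filter it according to local resolution. This brings out supported detail without amplifying too much noise in the weaker areas. The movie gives no reason for any extra filtering.

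4. Dock a known complex I structure, fitting each arm into its own map and then adjusting individual subunits as rigid bodies. Each map is most reliable within the region used for alignment.

5. Rebuild the chains and place side chains where the density supports them. At about 3 Å, many should be recognizable. Leave disordered loops unmodeled, since their coordinates would be guesses.

6. Refine each arm against its focused map to the reported resolution, with geometry and secondary-structure restraints. These keep the stereochemistry reasonable where density is weak. Inspect the junction for clashes when you combine the arms.

7. Validate the geometry and calculate each model-map FSC. Its 0.5 crossing should lie reasonably near the half-map resolution, and a large gap calls for another look at the fit.

8. Deposit the maps, half-maps, masks and standard FSC curves. State which map supported each arm and that 3D Flex served only to illustrate motion, so readers can trace the evidence.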